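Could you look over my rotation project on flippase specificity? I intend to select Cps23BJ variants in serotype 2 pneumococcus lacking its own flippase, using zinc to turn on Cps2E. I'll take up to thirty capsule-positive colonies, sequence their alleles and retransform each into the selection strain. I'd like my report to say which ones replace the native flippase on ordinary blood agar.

Expect about two-thirds of your retransformed hits to fail once Cps2E is under native control, so test them all that way. Use a strain with native cps2E and an inducible copy of the native flippase, kept on while you insert each variant at the flippase locus. Spot dilutions on ordinary blood agar with and without inducer, beside native flippase and unmutated Cps23BJ controls. Where uninduced cells grow, delete the inducible copy to exclude leakage. Report variants that still grow and make capsule as replacements, and the remainder as rescuing only under selection.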